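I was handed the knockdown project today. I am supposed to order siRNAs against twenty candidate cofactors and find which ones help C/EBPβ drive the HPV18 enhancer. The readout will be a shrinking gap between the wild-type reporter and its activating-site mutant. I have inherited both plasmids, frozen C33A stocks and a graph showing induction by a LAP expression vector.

Before ordering, I need to know there is a gap to shrink. C33A probably won't provide one, whereas HeLa or keratinocytes should give up to about fourfold. Its BRM and BRG1 are already scarce, which might be the reason. Every knockdown could then look irrelevant. That graph doesn't reassure me, since excess LAP might bypass the site.

The literature is thin and contradictory, so I'll measure mutant/wild-type ratios in C33A and HeLa without added LAP, including a validated activating-site mutant. The siRNAs go into whichever line shows a dependable drop.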